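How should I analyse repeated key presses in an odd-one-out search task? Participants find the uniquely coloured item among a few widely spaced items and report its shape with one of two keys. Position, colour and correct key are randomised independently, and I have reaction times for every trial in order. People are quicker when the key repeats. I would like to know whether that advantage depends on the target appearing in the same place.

Look across several trials of history. The advantage can seem confined to the same place one trial back, yet show up elsewhere from two or more trials back, so consecutive pairs cannot settle this.

Before exclusions, code lags k = 1 to 8, setting R_k to +0.5 for a matching response and −0.5 otherwise. Code colour likewise, and record whether the current target's location then held a target, a distractor or nothing. Enter all lags in one mixed regression, including response-by-position interactions. Test the different-position benefit at lag one and over a prespecified older window, then test their difference. Strict specificity requires both estimates to exclude a meaningful benefit.

Next, replace the response terms with H = Σ R_k × λ^(k−1) × g(d_k), where λ is retention between zero and one and d_k is the distance between targets. Compare AIC for g = 1 everywhere, g = 1 only at zero distance, and g = exp(−d/σ). Check held-out blocks and predicted lag profiles too.

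Evidence for delayed transfer is thin, so estimate its size in your own data.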